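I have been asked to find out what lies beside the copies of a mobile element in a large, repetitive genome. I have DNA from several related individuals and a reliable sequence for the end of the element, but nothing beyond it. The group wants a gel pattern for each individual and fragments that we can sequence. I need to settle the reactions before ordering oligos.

I'll put one shared tail on an outward primer and a walker carrying ten degenerate bases before a six-base palindrome. About 20 linear cycles at 72°C come first, then one to three annealing at 55–65°C, then dilution and tail-only PCR.

Counting walker sites would suggest nesting, but that ignores how inefficiently walkers probably prime. Background needs two such events and junctions only one, so I expect discrete bands to be junctions. Keeping permissive cycles few matters most. Since the evidence is narrow, I'll check that neither primer alone yields bands.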